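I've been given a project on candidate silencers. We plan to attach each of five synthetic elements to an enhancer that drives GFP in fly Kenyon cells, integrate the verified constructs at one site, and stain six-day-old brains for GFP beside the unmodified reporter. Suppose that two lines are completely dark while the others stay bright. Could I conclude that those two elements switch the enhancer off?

Here the result I'm hoping for is a disappearance, and I have no separate view of the cells it would disappear from. Losing a population, or changing its identity, can remove a signal just as thoroughly as repression can.

If that happened to the Kenyon cells, I'd credit an element with silencing that it may not have. It's only a possibility for these constructs, but the matched site, verified DNA and bright lines leave it open. So far I could write only that GFP wasn't detected and that the cells weren't assessed.

To go further, I'll co-stain about ten age-matched brains per line for Dachshund and GFP, alongside the unmodified reporter, and scan the Kenyon cell clusters throughout. Normal Dachshund without GFP would support silencing. If both are absent there while other neurons retain Dachshund, I'll report possible Kenyon cell loss and call the silencing test inconclusive.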